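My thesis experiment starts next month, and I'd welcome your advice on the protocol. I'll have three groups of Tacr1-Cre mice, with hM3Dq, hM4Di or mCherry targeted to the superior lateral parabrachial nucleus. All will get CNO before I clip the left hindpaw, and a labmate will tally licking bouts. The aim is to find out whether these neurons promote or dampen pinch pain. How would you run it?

Expect the tally to fall in both DREADD groups, which would make both look analgesic. Shaking is what separates them: it nearly vanishes with silencing and roughly doubles with activation. Activated mice also keep licking for minutes once the clip is gone.

Use animals with matching clip histories, and film them after CNO but before the pinch to catch unprovoked behavior. Clip for 60 seconds, never exceeding 70. Then leave the camera running for a set time beyond the mCherry group's recovery, provisionally five minutes. Working from coded files, your labmate should log seconds of shaking, seconds of licking, bouts, escape attempts and freezing for each phase.

Extra shaking might mean more pain, but activation also makes mice hypervigilant, and they may simply be trying to fling the clip away. Add an open field and a 10% mustard oil challenge as follow-ups.

Write up increased shaking or later licking as a heightened response. Reserve "analgesia" for normally moving mice whose licking and shaking both drop with nothing replacing them.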